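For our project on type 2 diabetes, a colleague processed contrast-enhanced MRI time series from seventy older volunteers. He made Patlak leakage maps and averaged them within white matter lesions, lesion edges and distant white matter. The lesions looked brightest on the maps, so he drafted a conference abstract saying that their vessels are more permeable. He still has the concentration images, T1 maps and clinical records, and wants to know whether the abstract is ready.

Data like these arise from gadolinium in two places, circulating in plasma and slowly accumulating outside the vessels. Patlak fitting assigns the first to its intercept, vp, and the second to its slope, PS. Accumulation depends on how much wall is available as well as how permeable it is, so his maps show only leakage per volume of tissue.

Before submitting, he should do the following.

1. He should strip out fluid voxels, for instance those with T1 over 4000 ms, and refit both parameters to region-averaged curves.
2. He should compare each parameter across regions. Published directions are inconsistent for lesion vp, edge vp and edge PS, so none can be assumed.
3. He should graph PS against vp, looking for shared ranges, linearity and comparable gradients.
4. Most importantly, he should fit `mmrm(PS ~ region + us(region | id), data = d)`, add vp in a second model, and report regional vp, its effect and both sets of contrasts with confidence intervals.
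5. He should repeat the analysis with vp divided into personal means and regional departures, and with age, sex and vascular risks included.
6. He should compare lesions with normal tissue at similar depth, since PS and vp can both climb towards the ventricles. Depth is cortical distance over the sum of cortical and ventricular distances, with normal white matter grouped into three bands of equal volume.
7. He should try extended Tofts fitting, under which the link between the parameters may weaken.

If the lesion increase holds after adjustment, the abstract can say that it suggests higher permeability. If it fades, he should call permeability unresolved. Plasma volume is noisy and does not measure surface, and a lesion with a few broad vessels may combine high vp, little wall and a truly leaky barrier. Resolving that would take an independent surface estimate by which to divide PS.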